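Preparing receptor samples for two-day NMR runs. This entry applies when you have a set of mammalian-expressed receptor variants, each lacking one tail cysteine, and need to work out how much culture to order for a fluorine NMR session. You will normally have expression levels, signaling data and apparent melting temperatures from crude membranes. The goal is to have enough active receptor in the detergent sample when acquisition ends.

An order based on membrane melting temperatures may buy liters of a construct that dies in the magnet. Losing palmitate can be silent in membranes yet costly in micelles, and a variant that melts early in membranes may purify well. How often this happens is unknown, so check your own set.

1. Purify wild type and all functional variants at small scale into the NMR detergent, because shortlisting could exclude the best. Match ligand and cholesteryl hemisuccinate, since both affect stability.
2. Heat near 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Rank by background-subtracted activity divided by starting activity, which corrects for unequal starting amounts.
3. Map palmitate by tandem mass spectrometry (+238.23 Da on cysteine), because neither position nor membrane stability reveals it. Omit reduction and alkylation to protect the thioester.
4. Choose a stable variant that keeps this cysteine and its N-terminal glycans, since both modifications can protect purified receptor.
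5. Hold it for two days at the acquisition temperature. Divide the active receptor required by the surviving fraction, then by active yield per liter, to obtain the culture volume.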